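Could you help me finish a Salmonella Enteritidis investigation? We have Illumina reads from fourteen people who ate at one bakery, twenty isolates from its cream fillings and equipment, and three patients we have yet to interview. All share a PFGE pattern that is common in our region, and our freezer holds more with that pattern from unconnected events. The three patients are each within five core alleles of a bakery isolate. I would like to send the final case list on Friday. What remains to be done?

Hold those three as unresolved until you know whether they fall inside the bakery's clade. A common lineage can reach unconnected businesses, so an outsider may be fewer alleles from your cases than some cases are from one another. Even a tight cutoff could admit it.

1. Keep all twenty bakery isolates, since they show which variants are shared and which are individual. Sequence some unrelated PFGE matches from the freezer, plus an outgroup of the same sequence type with another pattern.

2. Call alleles both from assemblies and directly from reads, and combine the calls. Assembly-based calls alone are a reasonable alternative. Avoid relying only on assembly-free core calls, which can misplace an outsider, possibly through uncalled loci. Ignore missing loci pairwise.

3. Build a neighbor-joining tree and root it on the outgroup. This choice matters because neighbor joining permits unequal rates of change. UPGMA assumes equal rates and can attach a nearby outsider before a divergent true case. Do not decide from single linkage or a minimum spanning tree either.

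4. Provisionally accept patients inside the clade holding the bakery isolates and known customers. Report their distances alongside it.

5. Confirm with whole-genome MLST, SNPs or both, however convincing five alleles seems. For SNPs, map to a close, preferably closed genome, filter variants occurring three or more within 1,000 bases, and build a bootstrapped maximum likelihood tree. Recount SNPs without the outgroup.

6. Verify that the unrelated freezer isolates fall outside, and list the variants separating each excluded isolate from all members. Where analyses disagree, inspect the reads for indels, intergenic changes and tandem repeats. Then settle the list using the interviews and traceback.

Support for these settings is limited and comes from Listeria, so those freezer controls are your check that they work here.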